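How can an image measurement be repeatable and still describe the wrong thing?

Pollen viability is scored by dividing stained grains in one colour channel by all grains in another. Some genotypes carry stained blobs, probably expelled cytoplasm, which enter only the first count. Their viability comes out too high on slide after slide.

Biofilm is often scored as dark material in a culture well. When viruses burst the bacteria, mutants that cannot make biofilm may nevertheless form dark clumps, and their defect is concealed.

Both methods accept objects on appearance, and the impostors favour particular samples.

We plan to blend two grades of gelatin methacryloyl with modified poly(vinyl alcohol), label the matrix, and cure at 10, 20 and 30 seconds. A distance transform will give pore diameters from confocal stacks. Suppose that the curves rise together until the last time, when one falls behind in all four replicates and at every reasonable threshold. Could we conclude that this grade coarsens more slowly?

Here too, appearance alone decides what qualifies.

| Case | Target | Impostor | Error |
|---|---|---|---|
| Pollen | Viable grain | Stained blob | Viability too high |
| Bacteria | Biofilm | Clump | Biomass too high |
| Gel | Pore wall | Trapped matrix droplet | Diameter too small |

The direction differs because a false wall divides a space. Slower coarsening therefore isn't established. Droplets caught in one grade's pores would give the same lag, survive replication, and be correctly segmented at every threshold.

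Size cutoffs serve for pollen and biofilm, but a droplet is identified by being completely surrounded by pore space. Inspect the late stacks, find such islands in 3D, and reassign them to the pores in a copy of each mask, treating both grades alike. Recalculate, and check against manual wall-to-wall measurements that ignore droplets. If the gap closes, it came from inclusions. If it persists by both methods, the walls really are closer together.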